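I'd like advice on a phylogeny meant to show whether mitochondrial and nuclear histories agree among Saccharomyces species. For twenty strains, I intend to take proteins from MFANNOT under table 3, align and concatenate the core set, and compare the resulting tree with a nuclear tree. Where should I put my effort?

Verify the starts before building alignments. Table 3 can lead MFANNOT to AUA starts that add false residues or remove real ones. Annotate your genomes and the curated S. cerevisiae reference under tables 3 and 4, comparing unedited starts with curated homologs.

Where table 4 restores conserved AUGs, its coordinates are my first choice. Seeing the same wrong ends in both runs would send me to manual start and intron correction instead. Translate the checked sequences with table 3, since table 4 misreads Saccharomyces CUN and AUA, and build the tree from those proteins.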